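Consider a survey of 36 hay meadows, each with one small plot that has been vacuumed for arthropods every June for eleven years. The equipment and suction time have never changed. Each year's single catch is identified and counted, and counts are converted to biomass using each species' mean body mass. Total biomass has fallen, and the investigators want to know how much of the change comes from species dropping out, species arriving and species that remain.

Split every catch at random into two halves, and treat their difference as change over zero years. Species come and go between samples by chance, so a baseline is essential. Pooling and reshuffling two years cannot supply it, because keeping each year's total builds the decline into the supposed noise.

From N individuals, assign k at random to half A and the rest to B, drawing k from a Poisson distribution with mean N/2. Redraw if a half would be empty. Partition A against B and the reverse. Loss is minus the biomass of species found only in the first sample, gain is that of species found only in the second, and the remaining change belongs to shared species.

Compare years using those same halves, A with A and B with B, since whole catches miss fewer species. Regress each component on lag, including zero, with random effects for plot and both years. Fit 1,000 random subsets that use no plot-year twice, and report the median and central 95% of slopes as biomass per half-sample per year.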